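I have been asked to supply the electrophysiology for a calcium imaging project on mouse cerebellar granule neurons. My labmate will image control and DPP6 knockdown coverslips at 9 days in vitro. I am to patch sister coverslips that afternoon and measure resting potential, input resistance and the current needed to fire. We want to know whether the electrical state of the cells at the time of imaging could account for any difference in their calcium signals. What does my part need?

Would I need older cells? I would if I were estimating the knockdown's eventual effect, because it changes resting conductance far more at two weeks than at 8–10 days. But my job is to describe the cells as they are when imaged. However modest the difference on day 9, that is the difference relevant to those calcium signals. With electrical properties still shifting at this age, later recordings would describe a different state. I will patch both groups on the imaging day and report the values as day 9 properties.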